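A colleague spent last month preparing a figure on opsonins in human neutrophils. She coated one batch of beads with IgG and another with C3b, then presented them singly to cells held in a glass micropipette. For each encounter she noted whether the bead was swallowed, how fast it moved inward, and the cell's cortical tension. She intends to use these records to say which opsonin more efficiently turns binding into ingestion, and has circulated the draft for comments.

The speed and tension measurements belong in the figure, but the efficiency claim needs another experiment. These opsonins can look identical on a pipette even though bound C3b beads are internalized less often in suspension. Firm contact or handling may encourage engulfment, although the cause is unproven and no general correction exists.

She should let cells meet beads freely, then ask how much bead signal is sheltered from an external quencher. This takes beads covalently tagged with an Atto647 oligonucleotide, coated at equal densities below the uptake plateau, plus unopsonized controls. After shaking roughly ten per cell in serum-free medium for 10–25 minutes at 37°C, she should split each tube on ice. One portion receives complementary BlackBerry Quencher oligonucleotide at 1 µM final, the other buffer, and both are fixed ten minutes later.

The value to compare within donors is (Q/U − r)/(1 − r). Here Q and U are the quenched and unquenched cytometry means for all neutrophils, minus background, and r is the quenched-to-unquenched ratio for free beads.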